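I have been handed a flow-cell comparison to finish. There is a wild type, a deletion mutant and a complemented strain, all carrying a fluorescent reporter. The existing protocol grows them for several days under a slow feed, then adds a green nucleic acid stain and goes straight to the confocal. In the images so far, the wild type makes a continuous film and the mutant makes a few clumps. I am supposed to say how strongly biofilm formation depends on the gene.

My first question is whether those clumps are stuck to anything. I can estimate wall shear as 6μQ/(wh²), from viscosity, flow rate, channel width and depth. A few ml/h through a channel a few millimetres wide and one deep gives around a millipascal, which could easily leave settled cells behind. They would barely affect the wild-type total but might be most of the mutant's. I would underestimate the gene's importance, however many times I repeated the run.

So I need a flush at the end of growth. As there is no standard strength, I will grow extra wild-type channels and step up the flow. I want a rate and time at which nothing drifts any more and the biomass stops falling, while the established structures hold.

Every experimental channel then gets exactly that treatment, in complete medium at growth temperature. I will write down minutes and ml/h, because a pump setting is useless with other tubing. I will image the reporter in the same fields on either side of the flush, and divide the later biomass by the earlier to get the fraction retained.

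Attached cells could still be dead, and SYTO 9 alone would not tell me. Once back at growth flow, I will add it together with propidium iodide, measure the remaining biomass and the membrane-damaged share, and watch for filaments as a sign of blocked division.

I also need the wild type to come through intact, the mutant to grow planktonically in this medium, and the complemented strain's film to withstand the flush.

If viable clumps remain, I can write "reduced biofilm formation". If they go, they were loosely associated cells. The old images show only aggregates of untested attachment. Support for all this is qualitative, and I might remove real, fragile biofilm, so I will keep the pre-flush measurements and report them if weak attachment becomes the question.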